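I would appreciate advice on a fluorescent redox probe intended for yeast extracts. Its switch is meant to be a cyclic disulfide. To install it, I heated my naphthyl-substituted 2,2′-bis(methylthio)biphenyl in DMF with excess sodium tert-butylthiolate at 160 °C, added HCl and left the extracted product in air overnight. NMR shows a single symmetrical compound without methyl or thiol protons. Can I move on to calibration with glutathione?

Missing thiol protons are usually read as disulfide formation, but that presumes both sulfurs remain. Your conditions can eject one, giving mainly a dibenzothiophene with no disulfide switch. How widely this happens is unknown, so count sulfurs before calibrating. By soft-ionization high-resolution mass spectrometry, the dibenzothiophene falls 62.019 below your precursor, the disulfide 30.047 below and the dithiol 28.031 below. Use sulfur analysis if you suspect fragmentation. Today, inspect the protons ortho to the central biaryl bond, because a marked downfield shift would warn that they have become dibenzothiophene bay protons.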